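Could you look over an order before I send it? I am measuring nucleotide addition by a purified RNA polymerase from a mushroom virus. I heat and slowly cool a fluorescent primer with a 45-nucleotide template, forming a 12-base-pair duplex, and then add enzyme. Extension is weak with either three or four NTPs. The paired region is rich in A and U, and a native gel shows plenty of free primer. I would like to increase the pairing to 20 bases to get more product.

Adding matches is the standard fix, and its flaw appears when a polymerase grips a template end and exposes only a few bases. A primer pairing beyond the incoming nucleotide site can then fail once the NTP matching that site is added, probably through competition. Your enzyme receives a long, preannealed duplex, so that concern does not apply, and the free primer points to poor annealing. Order the 20-base match, anneal it with a slight excess of template, confirm the duplex on a native gel, and repeat the extension.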